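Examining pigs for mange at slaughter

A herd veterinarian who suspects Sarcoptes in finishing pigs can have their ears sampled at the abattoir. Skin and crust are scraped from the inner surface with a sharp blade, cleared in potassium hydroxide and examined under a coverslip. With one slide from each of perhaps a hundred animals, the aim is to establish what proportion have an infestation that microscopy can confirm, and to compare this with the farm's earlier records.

It is natural to search for mites, eggs and fecal pellets and to call everything else negative. Yet the force that lifts a crust also cuts through mites, and every egg that hatches leaves a broken shell. A reader looking for whole forms can cover the entire slide and dismiss its only evidence. The essential precaution is to define the remnants and give them their own columns.

Begin by training readers on reference pictures. Scan each mount at 100× and score five findings independently.

1. A mite has its mouthparts and most of its body within one field.
2. An egg has an unbroken shell.
3. A mite fragment is a piece with mouthparts, an isolated leg, or a portion of body, which may bear only a few spines or one long bristle.
4. A shell fragment is a split shell still joined in a V, a boat-shaped half, a narrow sliver or an irregular scrap.
5. Pellets qualify only in piles, and two experienced readers must agree if nothing else is present.

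Slivers and scraps are easily confused with artefacts, so photograph them and obtain another opinion while the slide is still available.

Next, divide the number of slides with any accepted finding by the number examined. Present this beside the proportion based on mites, eggs and pellets alone, and subtract to find the gain from fragments. Recalculate without slides supported only by slivers or scraps to see how much depends on doubtful material.

In human scabies, overlooking fragments may cost as much as a third of positives, and less where pellets are also present. The evidence is narrow and may not transfer to pigs, so rely on the herd's paired figures and apply no fixed correction.

Before comparing years, ask how earlier readers treated fragments and reread any surviving slides. If fragments were not reliably counted and rereading is impossible, treat the old figure as a lower bound and compare it with the new three-category figure. Under either scheme, a pig with a negative slide may still have mange.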